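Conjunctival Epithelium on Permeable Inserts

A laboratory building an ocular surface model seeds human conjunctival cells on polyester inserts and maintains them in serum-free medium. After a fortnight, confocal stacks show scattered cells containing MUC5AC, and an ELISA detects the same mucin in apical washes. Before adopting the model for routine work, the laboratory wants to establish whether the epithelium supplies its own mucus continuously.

Most workers would begin by repeating the wash and taking a second positive ELISA as proof. Yet granules filled in the donor could supply both washes. Staining and release can outlast detectable MUC5AC transcript and nearly all of the intact protein.

The decisive evidence is a time course anchored to uncultured cells. Reserve RNA and lysate at isolation, then sacrifice matched inserts after one and two weeks. Quantify MUC5AC mRNA against several stable reference genes and express it as a fraction of the donor's starting level. This baseline matters because expression can drop by orders of magnitude before the first insert is harvested.

Next, blot reduced lysates from a 3–8% Tris-acetate gel, measuring only the MUC5AC smear from about 500 kDa upward, since smaller bands linger. Finally, measure cellular mucin and mucin released over a fixed interval, dividing each by total cell protein.

The model qualifies when transcript is quantifiable, the smear is distinct, and all four readings are sustained through the second week. Thresholds have not been validated, so derive them from replicate inserts and pilot donors.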